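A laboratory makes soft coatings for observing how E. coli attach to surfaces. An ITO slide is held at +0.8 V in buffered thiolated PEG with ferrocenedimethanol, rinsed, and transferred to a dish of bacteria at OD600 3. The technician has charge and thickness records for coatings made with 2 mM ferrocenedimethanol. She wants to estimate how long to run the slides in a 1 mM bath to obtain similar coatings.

Faraday's law gives the moles of mediator oxidized as Q/F, where Q = ∫I dt. The amount available for crosslinking is that supply minus losses. Live cells in the deposition bath probably add a large loss, which would explain why they leave little gel below about 2 mM. Here, bacteria meet the coating only after rinsing, so their term is zero and that threshold does not apply. Ordinary charge matching is therefore a reasonable starting point. She should use t ≈ previous charge/new mean current, then measure the coating and fine-tune the duration.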